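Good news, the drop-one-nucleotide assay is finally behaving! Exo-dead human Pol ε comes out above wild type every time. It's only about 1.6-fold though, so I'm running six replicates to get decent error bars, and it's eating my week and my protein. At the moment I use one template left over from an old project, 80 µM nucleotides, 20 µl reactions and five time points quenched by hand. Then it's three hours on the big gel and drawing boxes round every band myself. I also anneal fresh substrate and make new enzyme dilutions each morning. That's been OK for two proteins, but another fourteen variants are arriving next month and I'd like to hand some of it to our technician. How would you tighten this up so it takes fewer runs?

Widen the 1.6-fold window first, since that's what is costing you replicates. If you're omitting dGTP, suspect the old template: wild type can read through a template C almost as readily as exo-dead, mainly by inserting A. Order templates with a single A, G or T, and try 200 µM dNTPs, since low concentrations can shrink the gap. These effects may not hold in every setup, so test wild type and exo-dead on old and new templates at 80 and 200 µM, with a several-hundredfold excess of DNA. Keep the widest separation that leaves wild type measurable.

Run one time course under those conditions, then choose a single time in the linear range, where percent read-through is steady. With a window of fourfold or so, three independent runs should do, reserving extras for borderline variants. Drop to 10 µl reactions, started and quenched with a multichannel. Include both references on every gel and a short four-dNTP reaction per variant to check activity.

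Anneal one large substrate batch and freeze aliquots, along with nucleotide mixes and single-use concentrated enzyme. Keep making the final enzyme dilutions fresh, with BSA, because dilute protein stores poorly.

You only need to separate primer, stall and read-through, so try a 15% urea minigel for about 45 minutes. Use saved lane profiles to measure signal past the stall over total extended primer. Before the variants arrive, have your technician run the two references blind from a one-page protocol, which tests both the assay and the handover.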